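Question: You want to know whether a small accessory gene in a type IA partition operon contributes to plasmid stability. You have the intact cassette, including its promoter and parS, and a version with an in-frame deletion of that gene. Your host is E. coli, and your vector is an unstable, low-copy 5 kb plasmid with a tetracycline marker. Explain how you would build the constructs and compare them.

Model answer: Both inserts bring a DNA-spreading protein close to the genes that maintain their carrier. A protein of this kind can silence its neighbours, so the measurement combines the insert's benefit with the harm it does.

ParB moving out from parS could depress replication or marker expression in both constructs. If both were then lost as fast as the empty vector, a useful accessory gene would appear irrelevant.

I would place each cassette between two symmetric, high-affinity lac operators, with the replicon and marker outside. I would also put lacIq on the backbone, since operators without extra repressor are insufficient. Bound LacI probably acts as a roadblock to ParB. Using inducer-free medium, I would score three cultures of each at 0, 20 and 40 generations, and interpret the deletion only if the intact cassette outperforms the matched empty vector.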